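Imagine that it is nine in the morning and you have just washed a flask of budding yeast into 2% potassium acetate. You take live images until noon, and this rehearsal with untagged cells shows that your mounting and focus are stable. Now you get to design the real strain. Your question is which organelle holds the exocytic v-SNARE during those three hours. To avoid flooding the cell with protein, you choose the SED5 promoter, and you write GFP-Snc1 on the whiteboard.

The detail that would stop a yeast trafficking specialist is that modest promoter in front of Snc1. You remember Snc1 lighting up the bud, but you are mostly remembering overexpression. At this level it is faint, and in acetate it goes diffuse in almost every cell. A second GFP will not save you. Yet its paralog, Snc2, tagged the same way, stays bright. We do not know why, but your choice of paralog decides whether you see the compartment at all.

So, first, put one GFP on the N-terminus of Snc2, at its own locus, under that promoter. Build the Snc1 version alongside if you can.

Second, mark the trans-Golgi network with something embedded in its membrane. Starvation lowers Golgi PI4P, and clathrin and PI4P sensors come off, so even Sec7 needs checking. Use Drs2 with three mCherry copies at its C-terminus. That leaves green for Snc2, which is dim in red. N-terminally tagged Tlg2 is an alternative for the early trans-Golgi network.

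Third, look at growing cells. You should see Snc2 mostly inside and at the necks of large buds, with roughly five trans-Golgi puncta per cell.

Fourth, starve them and look both early and late. Expect Drs2 to gather into one to three bigger foci, becoming fewer with time.

Fifth, count the cells with foci in each channel, and then measure overlap. Against Tlg2, either protein should go from weak correlation to fairly strong correlation. You must confirm for yourself that Snc2 overlaps Drs2 directly.

Sixth, take whole-cell stacks about every ten seconds, because the occupants change. Tlg2 comes and goes ahead of Drs2, and Snc2 occasionally touches CUPS, the Grh1-positive compartment for unconventional secretion.

All of this rests on one strain background and one medium. If you change the stress or the promoter, try both paralogs again.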